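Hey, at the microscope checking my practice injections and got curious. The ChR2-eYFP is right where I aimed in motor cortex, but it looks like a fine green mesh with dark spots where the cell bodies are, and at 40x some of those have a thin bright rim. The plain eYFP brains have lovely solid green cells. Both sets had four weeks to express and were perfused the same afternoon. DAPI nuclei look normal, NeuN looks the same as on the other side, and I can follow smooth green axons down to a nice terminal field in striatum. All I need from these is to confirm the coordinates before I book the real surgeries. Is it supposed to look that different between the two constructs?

Yes, that's just how it should look. ChR2-eYFP is a membrane protein, so it outlines dendrites and axons as a fine mesh and leaves cell bodies dark with a thin bright rim. Plain eYFP is soluble and fills the whole cell. Your normal DAPI and NeuN, smooth axons and striatal terminal field all fit healthy expression.

Save a low-power image of the injection site and terminal field, note the matching atlas levels for fiber placement, and book the surgeries with those coordinates.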